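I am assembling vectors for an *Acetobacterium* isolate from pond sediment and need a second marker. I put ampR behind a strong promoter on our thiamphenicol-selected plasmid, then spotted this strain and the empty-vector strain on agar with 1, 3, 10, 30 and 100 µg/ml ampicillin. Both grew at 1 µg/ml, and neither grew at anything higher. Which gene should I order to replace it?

Keep ampR for now, because you have tested only one drug in one medium. In *Eubacterium limosum*, it can fail on ampicillin plates yet work with carbenicillin or in broth. That may not hold for your isolate, so check.

Titrate carbenicillin and ampicillin separately against both strains, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Threefold steps can skip the entire useful range. Look for doses where only the ampR strain grows, and if both stop at the same step, subdivide the interval below it.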